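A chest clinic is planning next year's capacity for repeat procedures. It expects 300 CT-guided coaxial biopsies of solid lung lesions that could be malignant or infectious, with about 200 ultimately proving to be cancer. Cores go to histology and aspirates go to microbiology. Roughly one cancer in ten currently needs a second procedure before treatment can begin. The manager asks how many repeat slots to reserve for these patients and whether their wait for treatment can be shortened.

Start sending part of every aspirate for a cell block, then size the repeat list around the cancers still missed.

**1. What changes at the first biopsy?**

After coring a stable patient, draw material through the introducer with a 10 mL syringe just before withdrawal. Keep sterile portions for culture and tuberculosis PCR, and fix the balance in formalin for paraffin embedding. Refer for treatment when either specimen shows malignancy.

**2. Why would a less sensitive specimen shorten waits?**

It detects some cancers that cores miss, including ones whose cores seem adequate and benign. Giving microbiology the whole syringe loses those diagnoses until a second procedure. Making blocks only after visibly poor cores also loses some.

**3. How many slots are needed?**

Current practice needs 200 × 0.10 = 20. If misses roughly halve, about 10 would do, plus repeats for suspicious lesions that prove benign. Evidence for that gain is limited, so retain spare capacity until you have measured cancers found only by block as a share of all confirmed cancers.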